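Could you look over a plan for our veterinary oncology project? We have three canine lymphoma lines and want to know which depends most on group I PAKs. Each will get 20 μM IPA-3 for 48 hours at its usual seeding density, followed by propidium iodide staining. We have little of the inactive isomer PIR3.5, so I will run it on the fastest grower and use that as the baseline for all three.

Two of your lines would be borrowing their baseline. PIR3.5 can be mild in one line yet far deadlier than IPA-3 in another. Test both against vehicle in all three, at 5, 10 and 20 μM for 48 hours, at one density. Wherever PIR3.5 kills substantially, don't subtract it or infer IPA-3's mechanism. Use an unrelated PAK inhibitor and genetic depletion.

Uptake also varies. Before ranking lines, run unstained cells through the cytometer after one hour (405 nm excitation, 450 nm emission) and compare (treated − untreated mean fluorescence) / diameter³.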